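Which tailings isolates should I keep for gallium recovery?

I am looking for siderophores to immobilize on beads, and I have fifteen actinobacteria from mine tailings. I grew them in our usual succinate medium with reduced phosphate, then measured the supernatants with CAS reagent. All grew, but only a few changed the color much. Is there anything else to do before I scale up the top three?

Regrow all fifteen on glucose and on succinate in separate flasks, side by side, before choosing. An actinobacterium that barely registers on succinate can be an excellent producer on glucose. Others favor succinate, so simply switching could hide different candidates. How often outright failure happens is poorly known, which is why you need to check your own collection.

Use washed cells in M9-type medium without added iron, with glucose at 20 mM. Include a third set on 5 mM benzoate if you can. For a few isolates, also compare about 70 mM phosphate with a tenth of that, and keep the higher level if it improves yield. You can handle its interference by diluting supernatant and blank fivefold in water, with desferrioxamine B standards in matching diluted medium.

On days 3, 5 and 9, convert (blank − sample)/blank at 630 nm to concentration and multiply by the dilution. Choose by each isolate's best titer, unless your process fixes the feedstock, in which case rank on that. Finally, confirm gallium binding directly, because even a metal-substituted CAS assay may not predict capture on beads.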